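Electrospinning soft liquid crystal networks with UV curing

When branched RM257/hexanedithiol acrylate oligomers with a glass transition below room temperature are electrospun from chloroform and UV-cured with thioxanthone and the amine DBU, warming the collector with an infrared lamp improves both fiber definition and mesogen alignment. Leaving it unheated to limit fusion and relaxation gives worse mats. Faster curing is a possible explanation that has not been shown. The lamp may instead speed drying, which would make solvent, feed rate and flight distance more important.

Make the oligomers spinnable by branching, since linear 1–7.7 kDa diacrylates give droplets or beaded fibers at 0.3 g/mL. Mix them cold with the tetrathiol PeTT in dichloromethane, add DBU, and stir at 40 °C for 24 hours. Keep R = 2 × (moles of tetrathiol)/(moles of oligomer) below 0.5 to avoid microgels. Shorter precursors need more branching.

Start at 0.3 g/mL in chloroform, higher for shorter precursors. Use 8–16% thioxanthone and 12–20% DBU relative to oligomer mass, and warm the drum surface to about 50 °C. Workable settings are a 250 W infrared lamp, a 26 °C chamber, 365 nm light at 0.4 W/cm², 20 kV and 1 mL/h through a 0.51 mm needle, 20 cm from a 3 cm diameter drum turning at 5000 rpm.

Retaining alignment requires enough crosslinking, but alignment does not ensure actuation. Blend precursors of different lengths to scan the theoretical crosslink density, (4 − 3R)/(2Mn + RM), where Mn is the mole-weighted average precursor molar mass and M is the tetrathiol molar mass; using kg/mol gives mmol/g. In this chemistry, use 0.9–1.4 mmol/g as a guide, starting near 1.15. At the optimum, expect washed mats to change length by about one third without load between 30 and 125 °C. Networks near 0.4 mmol/g are essentially unaligned, while heavily crosslinked ones align but do not actuate without load.

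To check your setup, spin one solution with and without infrared heating, holding everything else constant. Wash in dichloromethane, then compare fiber shape by electron microscopy and alignment by polarized microscopy, since either can fail alone. If heating is worse, lower the temperature; otherwise keep it. If both mats are poor, adjust initiator, UV and crosslink density.

The benefit is not established for other temperatures, other mesogens or initiators, or curing under nitrogen, and unheated collection remains reasonable where it already gives good mats. If you cannot run the comparison, start this chemistry with the lamp on and the drum near 50 °C.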